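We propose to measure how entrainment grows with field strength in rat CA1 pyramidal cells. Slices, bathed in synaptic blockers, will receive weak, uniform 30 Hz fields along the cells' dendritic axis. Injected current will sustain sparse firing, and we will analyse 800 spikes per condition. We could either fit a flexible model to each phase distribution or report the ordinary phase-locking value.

Review: Bias from unequal spike counts is no concern, since the count is fixed.

A single average can understate a response if it combines opposing contributions. Downstream of the folded cerebellum, for example, cells often fire at two opposite phases, probably because differently oriented inputs converge, and their locking value collapses.

That requires excitation on both half-cycles. Here the blockers remove converging input, leaving only the field's direct action on one cell. A weak axial field depolarises the soma on one half-cycle and hyperpolarises it on the other, giving one preferred phase.

The flexible model therefore adds needless parameters. Use the ordinary phase-locking value for each set of 800 spikes, and plot it against field strength.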